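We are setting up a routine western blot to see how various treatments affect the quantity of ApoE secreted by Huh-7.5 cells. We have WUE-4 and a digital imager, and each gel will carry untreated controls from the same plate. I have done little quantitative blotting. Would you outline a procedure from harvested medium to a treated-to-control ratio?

The most important addition to a standard western is to strip sialic acid from the ApoE before you run it. Your cells secrete sialylated ApoE, which WUE-4 detects with less signal than the desialylated protein. Denaturing the sample does not remove this effect.

Controls from the same plate will not necessarily compensate, because a treatment can change sialylation as well as secretion. Added sialylation could pass for a drop in output or conceal a rise. It isn't established whether the bias is big enough to overturn such conclusions, but the precaution is a short incubation.

1. Harvest medium from replicate treated and untreated wells over the same period. Clear the debris, concentrate the samples equally and measure cell protein for normalization.
2. Take two matching aliquots from each concentrate. Add neuraminidase to the first and the same volume of buffer to the second. Include every untreated control, since digesting only one group would create a signal difference of its own.
3. Keep all tubes at 37°C for one hour.
4. Add SDS sample buffer, denature, and run the digests and mocks on the same gel. Transfer, probe with WUE-4 and image within the linear range.
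5. Inspect each pair. The enzyme should have converted the slow bands to a faster band. If upper bands remain, repeat the digestion before measuring. Expect a stronger signal after digestion, which reflects better detection of the same ApoE.
6. Sum the ApoE signal in each lane, subtract background and normalize to cell protein. Divide treated by control, once for the digests and once for the mocks. A difference beyond replicate scatter tells you that sialylation affects that comparison.

You can skip the enzyme when you only want to view band shifts, or already know that the samples are equally sialylated. For your range of treatments, make digestion standard and quote the digested ratios.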